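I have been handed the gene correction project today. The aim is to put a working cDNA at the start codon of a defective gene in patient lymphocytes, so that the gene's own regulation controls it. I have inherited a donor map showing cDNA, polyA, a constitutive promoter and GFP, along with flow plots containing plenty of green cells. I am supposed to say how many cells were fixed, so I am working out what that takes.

These plots arise from GFP's own promoter firing wherever the donor is present. My cDNA depends on a different promoter, which its neighbour might suppress regardless of the polyA. I could have abundant green cells and practically no protein.

I will therefore make a version with no internal promoter, removing the cDNA's stop codon and attaching P2A-GFP. For both donors, I will stain protein-deficient cells after editing and calculate the protein-positive fraction, less background, over the green fraction. Only a value near one justifies counting by GFP. Precedent is sparse, and some loci tolerate two cassettes, so staining decides.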